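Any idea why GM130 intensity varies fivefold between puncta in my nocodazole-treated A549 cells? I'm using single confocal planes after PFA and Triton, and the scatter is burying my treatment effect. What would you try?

My best bet is the single plane. Mini-stacks are about as small as the optical section is thick, so one sitting half a micron out of focus can look several times dimmer than an identical neighbour. Take z-stacks of your existing slides at 0.2 to 0.3 μm steps, with a 1 Airy unit pinhole and no saturation, and measure background-subtracted integrated intensity in 3D. Five cells should tell you whether the spread shrinks. Sum projections also work for well-separated puncta.

Next come unresolved clusters and real size differences. If the brightest puncta are large, lobed or perinuclear, improve dispersal with 30 minutes on ice followed by 3 to 4 hours in 33 μM nocodazole at 37°C. Some mini-stacks may stay paired even then, though this is uncertain in A549, so check for puncta twice as long and bright as the rest and analyse them separately. Taking a ratio to a second Golgi marker, such as giantin, helps correct for size, provided your treatment leaves that marker alone.

Suspect staining if whole cells or regions are dim together. In that case, fix in 4% PFA for 15 minutes, permeabilise in 0.1% Triton for 10 minutes, and stain all conditions together with one antibody mix.

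Some scatter will remain, but it needn't hide your effect. Take the median per cell for 20 to 30 cells per condition, then compare across at least three independent experiments. Also measure total GM130 per cell, which is unaffected by how the Golgi fragments.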